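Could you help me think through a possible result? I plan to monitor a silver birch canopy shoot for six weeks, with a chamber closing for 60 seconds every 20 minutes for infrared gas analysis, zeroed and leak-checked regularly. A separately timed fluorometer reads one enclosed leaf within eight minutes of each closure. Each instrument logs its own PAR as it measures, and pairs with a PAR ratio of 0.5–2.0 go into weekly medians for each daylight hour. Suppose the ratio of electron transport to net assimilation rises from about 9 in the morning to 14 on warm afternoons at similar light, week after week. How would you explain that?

Electrons leaving photosystem II can support carboxylation, photorespiration or smaller sinks such as nitrate and oxygen reduction. Fluorescence counts all of these. Carbon dioxide must pass through stomata and mesophyll to reach Rubisco, and the chamber records only the uptake left after photorespiratory and respiratory release. A rise from 9 to 14 means about 55% more electrons per net carbon gained.

Warming favours oxygenation, while drier afternoon air closes stomata and lowers chloroplast CO₂. Before day respiration is included, the electron cost is approximately 4(C + 2Γ*)/(C − Γ*), where C is chloroplast CO₂ and Γ* is the photorespiratory compensation point. Rough morning values of 220 and 30 ppm give 5.9, while warm afternoon values of 160 and 48 ppm give 9.1. That is already the required proportional rise. Respiration, assumed absorptance and the comparison of one exposed leaf with a partly shaded shoot can account for the higher absolute values.

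At the measurement step, the instruments could see different light, since eight minutes and a twofold PAR window allow large errors in individual pairs. However, passing clouds produce errors in both directions, which weekly medians largely suppress. Explaining the pattern would take a consistent shift of roughly 1.5-fold or more in leaf versus shoot illumination. Sun angle could contribute, but would follow the clock rather than warmth, and a large shift would probably show in the paired PAR records. On the gas side, leaks and drift are checked, and a 60-second closure is unlikely to cause the required afternoon-specific loss of over a third of uptake.

The likeliest explanation is increased photorespiration from warmer leaves and partial stomatal closure, with higher day respiration contributing. Electron transport holds up while net assimilation falls, without any need for a large alternative sink. The ratio should therefore track leaf temperature and vapour pressure deficit, and rise much less on cool, humid afternoons.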